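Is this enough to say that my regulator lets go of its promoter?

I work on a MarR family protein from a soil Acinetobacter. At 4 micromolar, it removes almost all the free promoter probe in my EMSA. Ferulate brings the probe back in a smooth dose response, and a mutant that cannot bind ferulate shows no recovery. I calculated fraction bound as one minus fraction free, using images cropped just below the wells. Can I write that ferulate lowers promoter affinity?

Best answer: Not yet. Your subtraction counts precipitated DNA as bound. If ferulate merely stops the protein from clumping with DNA, you get the same smooth curve. You also get the same mutant result, since ferulate has to bind to do either job.

Go back to the uncropped images. Measure free probe F, discrete complex C, wells W and smear S, each relative to the total in the lane without protein. Lost material is 1 − F − C − W − S. Normalizing each lane to itself would conceal it. Does C fall as F rises? If C stays put and the gain comes from wells or lost material, you are probably watching solubilization. Try unrelated DNA of matching length too, since nonspecific aggregates should swallow that as well.

Then centrifuge your mixtures and check for pellets or lost supernatant signal. Reduce protein or adjust the buffer if losses are large. Run full thermophoresis titrations on cleared samples without ligand, with saturating ferulate and with a nonbinding analogue. Your sentence is justified if ferulate raises Kd clearly beyond both replicate error and whatever the analogue does.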